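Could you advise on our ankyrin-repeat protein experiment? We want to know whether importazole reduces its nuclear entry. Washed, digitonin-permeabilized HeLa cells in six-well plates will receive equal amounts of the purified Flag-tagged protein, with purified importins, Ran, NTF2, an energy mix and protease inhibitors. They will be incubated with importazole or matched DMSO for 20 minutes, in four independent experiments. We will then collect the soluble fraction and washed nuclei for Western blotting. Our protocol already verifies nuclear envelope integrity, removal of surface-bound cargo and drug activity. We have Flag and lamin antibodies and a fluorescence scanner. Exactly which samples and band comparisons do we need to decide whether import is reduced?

Start with what each band measures. Flag in the washed nuclei tells you how much cargo accumulated, but it also depends on how many nuclei reached the lane. Permeabilized cells can detach during washing, so dividing by lamin in the same lane corrects for uneven recovery. Your envelope and surface-cargo checks already justify treating that Flag as imported protein.

The assumption we are trusting most is that equal cargo added means equal cargo available. If importazole caused the protein to be destroyed, nuclear Flag would fall without any change in transport. In living cells, altered synthesis or turnover would make a total lysate important. Here, though, you supply a fixed amount of purified protein, wash away most of the cytosol, inhibit proteases and incubate for only 20 minutes. There is little opportunity for drug-dependent loss, so a separate total sample would add little.

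It may seem natural to look for a matching rise in soluble Flag. However, cargo in the surrounding buffer is usually in large excess, so even strong inhibition may barely change that band. Dividing by it would add noise without correcting for lost nuclei.

Finally, some ankyrin-repeat proteins enter with Ran and NTF2 independently of importin beta, which importazole targets. Since you verify drug activity, an unchanged signal would be an interpretable result, and the comparison stays the same.

Run the washed nuclei from the importazole and DMSO reactions side by side, and quantify full-length Flag and lamin within the scanner's linear range. Calculate background-subtracted Flag/lamin for each lane, then divide importazole by DMSO within each experiment. Average the four log ratios and calculate a 95% confidence interval. An interval wholly below zero shows reduced import. I am confident these samples suffice, without the soluble fraction.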